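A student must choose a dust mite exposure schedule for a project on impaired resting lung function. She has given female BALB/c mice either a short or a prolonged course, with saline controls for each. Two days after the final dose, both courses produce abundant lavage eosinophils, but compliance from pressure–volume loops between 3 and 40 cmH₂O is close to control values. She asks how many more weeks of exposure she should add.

**Which detail matters before she changes the schedule?**

Her loops start at 3 cmH₂O, with an unknown amount of air already inside. Such loops show only about a 6% deficit, and oscillometry about 3%, when loops from degassed lungs would show about 35%. Either schedule may already be adequate.

**How should she find out?**

She should test fresh mice and controls within three days of their last dose. In a terminal procedure under deep anesthesia, she gives pure oxygen for about five minutes and closes the airway for about five more. She then inflates slowly to 40 cmH₂O and deflates to −10. After excluding leaks and incomplete degassing, she calculates ΔV/ΔP over a fixed linear deflation window near 3–7 cmH₂O. About four mice per group usually suffice, although her pilot should confirm this.

**What would justify choosing the short course?**

A clear full-range deficit would justify it. If her project also requires remodeling, she needs separate evidence, because fluid in the airspaces can lower compliance too.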